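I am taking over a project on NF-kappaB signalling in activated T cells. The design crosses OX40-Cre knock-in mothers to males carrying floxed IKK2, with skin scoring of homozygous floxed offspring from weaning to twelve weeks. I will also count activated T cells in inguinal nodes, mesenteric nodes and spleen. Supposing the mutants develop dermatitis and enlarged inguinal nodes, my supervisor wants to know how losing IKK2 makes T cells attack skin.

That question assumes too much. These mutants develop lesions at about five to six weeks, but deletion outside T cells drives them. Lymphocytes hasten the disease without being required, and even wild-type T cells become activated and accumulate in the skin-draining nodes of mutant hosts. The driver recombines a Rosa26 reporter in healthy epidermis and hair follicles, even when inherited from the mother. The lesions most likely arise from IKK2 loss in keratinocytes.

I will sort keratinocytes, T cells and B cells from healthy young mutants and Cre-negative littermates, then quantify deleted and intact alleles by PCR. Deletion in B cells or littermates would point to a germline event, whereas a deleted tail band would settle nothing.

If keratinocytes are recombined, my first attempt at separating the contributions will be mutant marrow in irradiated Cre-negative hosts. I will include control marrow and wild-type marrow in mutant hosts, and ask whether each phenotype follows donor or host. I will tell my supervisor that we cannot treat this dermatitis as a T cell disease.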